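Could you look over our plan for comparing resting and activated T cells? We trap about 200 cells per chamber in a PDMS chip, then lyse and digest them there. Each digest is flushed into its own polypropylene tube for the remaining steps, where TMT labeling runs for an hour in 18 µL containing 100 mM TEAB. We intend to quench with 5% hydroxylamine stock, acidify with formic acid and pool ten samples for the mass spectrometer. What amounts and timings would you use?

Your hydroxylamine quench is fine. It becomes a concern when hydroxylamine and then formic acid are added inside PDMS, where they can cause bubbles and darkened channels, and there I would use Tris for an hour. Your peptides are already in polypropylene by that stage, so follow the standard procedure.

1. Add 1 µL of 5% hydroxylamine to each 18 µL reaction, giving about 0.26%.
2. Mix, spin briefly and leave for 15 minutes at room temperature. Keep the samples separate until this is finished, so that leftover tag cannot label another sample's peptides.
3. Add 19 µL of 10% formic acid to each tube to reach 5%. A little fizzing is normal when acid meets bicarbonate, so let it subside before capping.
4. Combine the ten samples, making sure that the acetonitrile content is low enough for binding, and desalt on C18.

Before comparing resting with activated cells, run a search with TMT as a variable modification and check what proportion of matches are fully labeled.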